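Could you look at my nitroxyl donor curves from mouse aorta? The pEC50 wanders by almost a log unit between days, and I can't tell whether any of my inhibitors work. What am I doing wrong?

I can't see your curves here, but with that much daily variation I would first suspect donor handling. Assuming you use Angeli's salt, these are the likeliest causes, in order:

- The donor may be decaying before it reaches the bath, as its half-life is two to three minutes at pH 7.4 and 37 °C. Make the stock and all dilutions daily in ice-cold 10 mM NaOH, and store the solid frozen and dry, warming the vial before opening.
- Precontraction may vary, and stronger tone reduces apparent relaxant potency. Titrate phenylephrine or U46619 to about 50 to 70% of each ring's maximum. Match tone after adding inhibitors, since ODQ and L-NAME increase it.
- Trace metals in the Krebs may convert a variable fraction of HNO to NO. Include about 25 to 100 µM EDTA consistently.
- Dose timing may differ. Responses fade quickly, so add each half-log dose as the previous response peaks.

Next time, run control and inhibitor rings side by side from the same mouse, with one curve per ring, rotating treatments among aortic segments. Include a nitroprusside curve and an NaOH vehicle control. If nitroprusside wanders too, look at tone and tissue handling. If it stays steady, look at the donor, whose absorbance near 250 nm should be about 0.8 at 100 µM in NaOH with a 1 cm path.

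Start with 10 µM ODQ for 20 to 30 minutes, which should inhibit strongly. Fresh 3 mM L-cysteine, added three minutes beforehand, should inhibit an HNO response, whereas 200 µM carboxy-PTIO should do little. That pattern supports HNO involvement without proving it. Check both scavengers against DEA/NO, where carboxy-PTIO should inhibit and cysteine should not. Without EDTA, cysteine can fail to inhibit even Angeli's salt in healthy rat mesenteric arteries. Mouse aorta may differ, but treat a lack of inhibition in chelator-free Krebs as inconclusive and repeat with EDTA.

Analyse the changes in pEC50 and maximum relaxation within each mouse, counting mice as n. Either a rightward shift or a lower maximum counts as inhibition. Check that each curve reaches a plateau, because incomplete curves give unstable fits. If your existing experiments have same-day controls, this paired analysis may already reveal the inhibitor effects.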